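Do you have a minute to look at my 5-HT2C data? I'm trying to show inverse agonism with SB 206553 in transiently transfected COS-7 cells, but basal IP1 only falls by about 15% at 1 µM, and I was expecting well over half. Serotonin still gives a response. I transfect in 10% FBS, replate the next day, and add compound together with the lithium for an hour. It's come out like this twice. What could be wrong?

My first suspect is the serum. FBS contains enough serotonin to activate and desensitize 5-HT2C throughout expression, which can leave little constitutive activity to inhibit, plus residual IP1 that a one-hour treatment won't remove. Replate in dialyzed FBS, go serum-free overnight, and wash twice before the assay. Your 1 µM SB 206553 should be enough.

I would also consider these causes, in order:

- Much of your basal signal may be cellular background. If empty-vector cells give 80 units and receptor cells give 100, a fall to 85 is actually 75% inhibition. Subtract that background, and increase expression if the gap is small.
- You may have an edited isoform. Unedited INI is strongly constitutively active, whereas VSV and especially VGV are less so, although both respond to serotonin. Check residues 156, 158 and 160 in the human construct, and switch to INI if needed.
- Adding compound with lithium lets IP1 accumulate before inhibition is complete. Preincubate for 30 minutes without lithium, then add it with compound still present.
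- If this is HTRF, raw ratios can understate the change. Convert to IP1 concentrations and adjust cell number to stay within the standard curve.

Check the plasmid sequence today, then run one plate comparing empty vector and two or three receptor DNA amounts, in both your current and serum-free conditions. Preincubate throughout, and give each vehicle, 1 µM SB 206553 or 1 µM serotonin. If serum removal widens the inhibition, you have your answer. If receptor basal barely exceeds empty vector in both, look to expression or isoform. If basal is high but still resists inhibition, make fresh compound and run 0.1 nM to 10 µM alongside another inverse agonist, such as mianserin. If basal also barely changes with DNA amount, try tenfold less receptor DNA, since at high expression a small uninhibited fraction might sustain much of the signal.

Once it works, show that SB 242084, which is close to neutral for this readout, has little effect alone but blocks the fall. That distinguishes inverse agonism from antagonism of leftover serotonin.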